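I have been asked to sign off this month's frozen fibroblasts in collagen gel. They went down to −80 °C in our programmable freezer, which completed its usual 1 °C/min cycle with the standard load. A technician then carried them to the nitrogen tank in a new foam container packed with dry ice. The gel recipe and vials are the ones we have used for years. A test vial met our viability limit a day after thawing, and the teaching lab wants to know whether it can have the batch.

My first question is whether a next-day count is enough here. It falls short when vials have been left in an unfamiliar insulated box to freeze at whatever pace the box allows. Two such boxes with the same advertised rate can be about threefold apart in cooling time. Cells cooled too quickly may look alive on day one, then secrete less, stop dividing and die later. In that situation I would want a temperature trace from a dummy vial and a culture followed for four days.

The new foam container caught my eye, but these gels were already at −80 °C when they went into it. The programmable freezer set their cooling rate, using the cycle and load we always use. The foam only kept them cold on the way to the tank, so its insulation had no bearing on how they froze.

That leaves an established product, made by an unchanged process, which has passed its normal check. I will file the count with the run record, sign the release and tell the teaching lab to collect the vials.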